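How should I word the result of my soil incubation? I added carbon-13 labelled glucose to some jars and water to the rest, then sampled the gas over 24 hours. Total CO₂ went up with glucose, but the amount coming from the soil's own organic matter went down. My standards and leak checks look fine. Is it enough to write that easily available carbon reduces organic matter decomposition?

So far you can only say that it reduced native respiration. When microbes burn your glucose instead of soil carbon, they may still dismantle organic matter to get nitrogen. A modest drop in native CO₂ can accompany a severalfold rise in gross nitrogen mineralisation.

Rerun it with ¹⁵N pool dilution in matching jars, controls included. Stir in about 3 mg N per kg as 99 atom% ¹⁵NH₄Cl, keeping moisture equal. Extract separate sets with 1 M KCl straight away and after 4 and 24 hours. Use MgO to diffuse the ammonium into acid traps for about three days, then get its nitrogen per soil mass (M) and ¹⁵N atom% excess (E).

Your gross rate over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) if M holds steady. You need the label because microbes consume ammonium as it appears.

Give glucose-minus-water differences for carbon and nitrogen separately. Two decreases would support your sentence. If nitrogen goes up, write that the fluxes decoupled. This behaviour is not widely tested and may be weak in nitrogen-rich soil, so let your rerun decide.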